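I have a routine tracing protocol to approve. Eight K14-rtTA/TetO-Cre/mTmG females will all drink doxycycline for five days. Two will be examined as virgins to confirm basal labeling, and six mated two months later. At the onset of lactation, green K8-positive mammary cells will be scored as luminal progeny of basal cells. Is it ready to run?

One step is taken on faith: that an activity ends when we shut it down. Often it merely falls, and what remains gets attributed to something else. The inhibitor LDN-193189, for instance, ought to silence one branch of TGF-β signaling but leaves some running, so that branch can seem less important than it is.

Here the remainder would be Cre, and even a brief appearance marks a cell for life. Luminal cells marked directly would enter our tally as evidence of bipotency.

So it isn't ready. This driver can label luminal cells in pregnancy with no doxycycline, by a mechanism that hasn't been established. Neither clean virgins nor the two-month gap excludes that. I'll request six never-induced females with all three transgenes, harvested at the same stage and parity. We'll score luminal clones per amount of epithelium in each mouse and subtract the never-induced mean. Without a surplus over that baseline, we'll describe small clones as probable driver leak.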